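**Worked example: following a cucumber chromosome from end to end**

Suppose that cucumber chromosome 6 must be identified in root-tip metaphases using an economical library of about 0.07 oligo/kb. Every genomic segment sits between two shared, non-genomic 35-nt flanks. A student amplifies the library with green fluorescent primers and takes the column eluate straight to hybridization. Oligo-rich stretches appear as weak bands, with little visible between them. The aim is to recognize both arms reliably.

The telling detail is that the probe remains double-stranded. Once denatured, both strands anneal to the chromosome, displaying flanks A and B on one and their reverse complements on the other. Covering them takes four labelled secondary oligos. Using only two, for fear that complements will pair in solution, gives up two of a possible five dyes per strand. Despite such pairing, four give the stronger paint, particularly where oligos are scarce.

1. Shorten each flank sequence by the 2 nt bordering the genomic segment. Obtain these 33-mers and their reverse complements, all with the primer dye at both termini.
2. Prepare a 10 µM mixture of the four.
3. Bring about 1 µL of this and 1 µL of probe to 18–20 µL in standard formamide, SSC and dextran sulfate mix.
4. Denature the mixture, hybridize it to a denatured slide overnight at 37°C, and wash routinely.

Exonuclease treatment is unnecessary. The real gain is not well established across preparations, so photograph zero-, two- and four-secondary slides identically and examine the sparser arm. Repeats lacking oligos stay dark.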